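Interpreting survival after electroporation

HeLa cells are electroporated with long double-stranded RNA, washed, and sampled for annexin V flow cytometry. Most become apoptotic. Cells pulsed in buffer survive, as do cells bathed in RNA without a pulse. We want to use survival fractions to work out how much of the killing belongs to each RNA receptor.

Begin with what kills a cell. Endosomal TLR3 signals through TRIF towards caspase 8, which cFLIP restrains. Cytosolic RNA activates PKR, stopping translation, so short-lived cFLIP disappears. An electroporated cell may receive both inputs, whereas the unpulsed control keeps its cFLIP. That control can therefore look harmless even when endosomes matter greatly.

It follows that we must supply the inputs separately and jointly. Express gyrase B–PKR in PKR knockout cells, and normalise survival to untreated cells.

1. Let T be survival with 5 µg/ml poly I:C in the medium.
2. Let P be survival with 10 nM coumermycin, which activates the fusion.
3. Under independent killing, a survivor must escape both, so combined survival should be C = T × P.

With T near one and P around half, independence predicts about half surviving. A much lower C suggests cooperation, which should vanish without TRIF.

Whether electroporation engages both routes needs checking directly. Pulse PKR, TRIF and double knockouts beside wild-type cells, with and without six hours of 20 µM chloroquine pretreatment, and sample across 3 to 24 hours.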